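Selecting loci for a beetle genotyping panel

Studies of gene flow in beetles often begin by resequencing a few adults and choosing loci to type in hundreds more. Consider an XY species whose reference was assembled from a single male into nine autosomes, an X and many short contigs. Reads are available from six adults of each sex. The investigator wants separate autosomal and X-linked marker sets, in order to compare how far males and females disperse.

Sorting markers by chromosome name is unsafe with such a reference. The sequenced male carried a Y, and an assembly that lists none may have incorporated long tracts of it into the X or an autosome. Markers there would fail in females and trace only paternal ancestry. Linkage should therefore be measured locally.

First, map the reads and divide each beetle's coverage by its own autosomal coverage. Retain sites with no reads. A filter that demands data from both sexes removes the very regions being sought.

Second, plot male and female coverage along every chromosome, enlarging the windows until autosomal ratios are stable. This is the essential step, because an X containing a Y block still shows about twofold female coverage overall. Average each unplaced contig separately, omitting those with very few sites.

Third, score each window or contig:

S = 1 − (mean female depth / mean male depth)

Begin by calling scores below −0.5 X-specific, scores from −0.5 to 0.5 autosomal or pseudoautosomal, and scores above about 0.7 candidate Y. Adjust these limits to the peaks in a histogram of S, and leave intermediate values unassigned.

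Fourth, corroborate each candidate. Every male should have coverage and every female much less, although repeats can attract some female reads. Confirm by PCR on sexed adults, looking for a product in males alone.

Finally, remove the misplaced blocks from both marker sets and choose loci whose measured class agrees with their label.

The procedure has limits. True Y fragments can fall short of the cutoff, and young sex chromosomes that have barely diverged may score near zero. Depth also says nothing about position on the Y. How often assemblies contain these errors is poorly known, so each male-derived reference needs its own plot.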